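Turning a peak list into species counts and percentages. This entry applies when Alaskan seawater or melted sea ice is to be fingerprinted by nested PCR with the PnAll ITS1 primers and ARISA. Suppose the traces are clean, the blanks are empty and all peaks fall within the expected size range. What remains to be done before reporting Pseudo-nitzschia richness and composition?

Identify the peaks before counting them. Even clean traces commonly contain a 190 bp product from Fragilariopsis oceanica, which raises apparent richness and lowers each Pseudo-nitzschia proportion.

Calibrate against sequenced products and sort peaks into confirmed Pseudo-nitzschia, F. oceanica and unassigned. Try first using only the confirmed group for both count and denominator. Check against an all-peak calculation; if values and trends barely differ, your conclusions are unaffected. Unassigned peaks may include real Pseudo-nitzschia, so mark the results "confirmed species only" and list the other two groups as separate shares of total signal.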